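Find the usual number of macrophages in a mutant mouse's inflamed abdomen, and you might conclude that these immune cells travel normally. They can in fact be sluggish. One possible explanation is that slower entry and slower exit cancel, leaving the count unchanged.

Macrophages set another trap. Chilled cells displaying less of a fat transporter on their surface can be the ones that absorb more fat, perhaps because they bring out a hidden reserve when warm. Both measurements record what is in one place at one moment, when the question concerns movement.

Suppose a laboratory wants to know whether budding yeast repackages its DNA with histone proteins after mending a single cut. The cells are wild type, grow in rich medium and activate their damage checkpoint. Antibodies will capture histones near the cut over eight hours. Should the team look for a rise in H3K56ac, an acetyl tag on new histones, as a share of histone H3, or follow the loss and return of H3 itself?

The first option asks a removable tag to keep a tally of deliveries. Wherever things leave about as fast as they come, heavy traffic looks like none. Here the mended DNA is the abdomen, tags are the migrating cells, and enzymes that clip them off provide the way out. The team could declare repackaging a failure when it had gone perfectly well.

Following H3 is the better choice, because a histone stays put when its tag is removed. The tag's share remains roughly flat at such a repair, apparently because enzymes called sirtuins erase it almost at once, and the checkpoint does not save it. To see the tag too, the team should give a parallel culture 25 mM nicotinamide, which inhibits sirtuins, before repackaging begins. Even then the rise soon fades, so they should sample frequently as repaired DNA appears, and compare the cut site with an uncut one.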